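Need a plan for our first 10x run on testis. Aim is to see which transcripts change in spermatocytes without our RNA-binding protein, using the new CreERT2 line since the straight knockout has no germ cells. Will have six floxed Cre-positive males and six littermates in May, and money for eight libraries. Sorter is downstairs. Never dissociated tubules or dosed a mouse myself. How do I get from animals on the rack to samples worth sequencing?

I'd sequence four mutants and four controls, one mouse per library, after a pilot on the other two pairs. Timing is the main risk, especially given your straight knockout. Spermatocytes can lose a protein within days without dividing, then die unreplaced, so waiting a week or two may leave you sequencing escapers.

- Before May, confirm protocol approval, get trained in dosing, book the sorter and 10x facility, and practice dissociation on spare males.
- Give both groups tamoxifen, typically 75 mg/kg intraperitoneally in corn oil daily for five days, weighing daily. Add Cre-only controls for validation if possible.
- Harvest pilot pairs 2 and 4 days after the last dose. Stain sections for your protein and SYCP3, and count spermatocytes per tubule. Choose the earliest day when most lack the protein but counts remain near control, then dose the rest. The window varies by gene and driver, so go later if counts hold and depletion is still improving.
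- Fix one testis per mouse to verify depletion before sequencing. Decapsulate the other, digest in 1 mg/mL collagenase IV with DNase for 10 minutes at 35°C, and let the tubules settle. Follow with 0.05% trypsin plus DNase for about 10 minutes, quench with serum, and filter at 40 µm.
- Sort live spermatocytes using Hoechst 33342 and propidium iodide through a 100 µm nozzle, since spermatids otherwise dominate. Check that the sorter has a UV laser.
- Load promptly at over 85% viability, targeting 5,000 to 8,000 cells and 50,000 reads per cell. Balance genotypes across days, staggering dosing to keep the interval fixed.

Compare matched stages by pseudobulk per mouse. If splicing is your main interest, choose bulk RNA-seq of sorted spermatocytes instead.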